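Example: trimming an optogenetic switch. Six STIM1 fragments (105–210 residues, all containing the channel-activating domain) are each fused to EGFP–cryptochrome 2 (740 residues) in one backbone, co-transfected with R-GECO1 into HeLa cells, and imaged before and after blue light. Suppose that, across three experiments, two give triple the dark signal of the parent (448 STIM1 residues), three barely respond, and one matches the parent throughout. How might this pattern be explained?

The obvious reading is that trimming changes how the channel-activating domain is restrained and released. The two fragments with high dark signal have probably lost autoinhibitory contacts, such as those made by the first coiled coil, so they open Orai channels without light. The three weak responders may remain locked shut, fold poorly, or hold the domain in a position that cryptochrome clustering cannot activate. The sixth retains what the switch needs.

Could shorter constructs simply express differently? With the shared 740-residue fusion, the six span only 845–950 residues, a difference of about 12%, and they use one backbone. All are 20–30% shorter than the parent, yet they behave in three distinct ways, so size is a poor explanation. Chance differences in transfection are also unlikely to sort them the same way across three experiments, and EGFP brightness would reveal a grossly underexpressed fusion.

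The pattern is best explained by where the cuts fall: two switches are leaky, three are poorly activatable, and one is a compact replacement for the parent.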